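In formalin-fixed paraffin sections of cerebellum from Gerstmann–Sträussler–Scheinker disease with the F198S mutation, the oligothiophene dyes pFTAA and HS-84 leave prion protein (PrP) amyloid cores dark, although thioflavin S lights them. Both oligothiophenes light a surrounding rim instead. Treating them as universal amyloid stains therefore misses the cores and measures the material around them.

The absence of tau deposits and freestanding amyloid-β (Aβ) plaques does not make that signal attributable to PrP. Aβ surrounds many cores in a matching pattern and is the likely source, although diffuse PrP surrounds them too. An untested explanation for the dark cores is a filament fold that these dyes cannot label. Alternatively, dense packing and fixation may hide their binding sites.

Either way, use thioflavin S for these cores. It also binds Aβ and can merge rim with core, so pair it with immunostaining.

1. Locate cores with thioflavin S in 8 µm sections.
2. Confirm them on a neighbouring section with a mid-region PrP antibody, such as BioLegend 3F4 at 1:500, after 88% formic acid for 15 minutes at room temperature. Antibodies to either end of PrP miss the cores.
3. Immunostain another neighbouring section for Aβ, for example with NAB228 at 1:200. This locates Aβ without establishing which protein a dye binds.
4. Measure confirmed cores, using the Aβ pattern to help exclude rims, and report rims separately. Do not substitute PrP-immunostained area, which includes diffuse deposits and is roughly twenty times larger per plaque.

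Before relying on an oligothiophene in another variant, region or preparation, compare it with thioflavin S and mid-region PrP immunostaining on neighbouring sections. Include known dye-positive tissue and an unstained section. Score cores separately from rims, in plaques cut through the centre. If confirmed cores fluoresce above background, keep the dye. If they stay dark while the positive control fluoresces, use thioflavin S. If the control fails or no cores are confirmed, repeat with fresh reagents or other sections. This detects missed cores without identifying the cause.

The failure is established qualitatively for these two dyes in fixed F198S cerebellum. Both label neocortical plaques with the A117V mutation and remain reasonable choices there. PrP immunostaining remains right for total PrP burden. For other PrP amyloid, check core labelling before trusting an oligothiophene. For routine F198S cerebellar sections, use thioflavin S with PrP and Aβ immunostaining.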